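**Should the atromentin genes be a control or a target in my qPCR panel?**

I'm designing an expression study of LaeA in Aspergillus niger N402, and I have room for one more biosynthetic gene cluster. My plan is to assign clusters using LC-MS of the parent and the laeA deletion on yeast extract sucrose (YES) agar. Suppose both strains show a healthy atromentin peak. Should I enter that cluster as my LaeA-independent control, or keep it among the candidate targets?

**Best answer**

Keep it among the candidates. In the N402 lineage, laeA mutants still make atromentin on YES, though not necessarily at parental levels, but they make little or none on Czapek yeast autolysate (CYA) agar. Asperrubrol and JBIR86 behave the same way. Sorting by YES alone could give you a control whose product depends on the very regulator you are studying. The reason for the difference is unknown, so don't assume that you can predict the transcripts from it.

Here is how I would assign the clusters.

1. Grow both strains in triplicate on CYA. This is the step that matters most. Keep YES alongside it, since the parent makes a few compounds only there. Incubate for seven days at 25 °C in darkness.
2. Add liquid nitrate minimal medium if you can. It also shows the asperrubrol loss and a large gain in another compound, but it misses atromentin and JBIR86, so it won't settle your question.
3. Measure agar pH at harvest and cut three plugs of about 0.6 cm² from each plate. Extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol for LC-MS.
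4. Calculate the mutant-to-parent peak ratio for each compound, keeping the media separate. Note increases as well as decreases.
5. Confirm losses with a complemented strain. A clear, replicated loss that is restored this way establishes dependence on that medium, whatever happens on YES.
6. Compare the pH readings. These mutants fail to acidify some media, so the CYA losses could be indirect. If the strains differ, repeat on buffered medium before claiming direct regulation.

For your control, look for a compound that the parent makes on at least two contrasting media and that is unchanged in the mutant on both. Then check that its transcripts are steady under your qPCR conditions. Give atromentin a target slot, and include RNA from CYA cultures.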